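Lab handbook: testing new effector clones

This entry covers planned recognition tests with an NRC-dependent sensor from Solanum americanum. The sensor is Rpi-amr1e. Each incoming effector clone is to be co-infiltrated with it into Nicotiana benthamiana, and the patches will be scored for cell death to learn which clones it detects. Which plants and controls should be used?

1. Use wild-type plants. The related Rpi-amr5 and Rpc2 activate resident NRC helpers and kill without effectors, which calls for helper replacement in nrc2/3/4 plants. Rpi-amr1e is quiet and functional in wild type, so it needs none.
2. Include sensor-only, effector-only and empty-vector patches, so that death can be attributed to the combination.
3. Include Rpi-amr1e with a known recognized effector, to show that the leaves respond.
4. Infiltrate the test pairs as usual, and score death that requires both partners as recognition.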